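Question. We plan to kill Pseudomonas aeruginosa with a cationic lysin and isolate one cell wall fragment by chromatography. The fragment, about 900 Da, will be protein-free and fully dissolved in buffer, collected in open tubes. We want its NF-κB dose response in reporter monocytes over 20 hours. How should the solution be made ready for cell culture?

Model answer. Open collection calls for sterilisation, normally by filtration, which means discarding something before measuring. That misleads when part of the target is in a form that the step removes. Flushing a mouse brain's vessels, for example, probably carries off loose early clots, so sections date clotting too late. Crude lysin supernatant can likewise lose its NF-κB activity at a filter, possibly because the enzyme binds bacterial debris into aggregates.

Such trapping requires something large enough to be caught. Here the lysin is gone, and the target is a dissolved molecule roughly a hundred times narrower than the pores.

Pass the solution through a sterile, low-binding 0.22 µm filter as usual. Add 20 µL of each dilution to about 50,000 monocytes in 180 µL, in triplicate, and report activation relative to vehicle.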